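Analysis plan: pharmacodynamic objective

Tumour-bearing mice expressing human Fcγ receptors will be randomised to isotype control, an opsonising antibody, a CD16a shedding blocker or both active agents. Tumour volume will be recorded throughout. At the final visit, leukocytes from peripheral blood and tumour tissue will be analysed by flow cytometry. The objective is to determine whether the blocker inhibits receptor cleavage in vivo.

The primary outcome will be CD16a⁺ cells as a percentage of blood NK cells. Two contrasts will be tested in order: opsonising antibody below isotype, then combination above opsonising antibody. Without the first, rescue will be reported as not assessable. Because supporting evidence is sparse, a pilot will estimate both differences.

Intratumoural NK cell and macrophage CD16a will be descriptive only. Reduced values will not count as failure, since they can accompany effective treatment, probably through changes in receptor synthesis and internalisation that the blocker does not prevent.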